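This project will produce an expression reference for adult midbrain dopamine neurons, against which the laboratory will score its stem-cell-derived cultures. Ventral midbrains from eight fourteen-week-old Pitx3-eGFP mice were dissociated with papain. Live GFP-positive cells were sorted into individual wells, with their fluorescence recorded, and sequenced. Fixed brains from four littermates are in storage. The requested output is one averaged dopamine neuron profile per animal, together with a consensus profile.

Averaging every well would misrepresent the target. Pitx3-positive, Dat-low neurons, about half of them non-dopaminergic, form roughly a tenth of labelled cells in place but can outnumber the rest once isolated.

**Inclusion.** Only clusters co-expressing Th, Slc18a2 and Slc6a3 (Dat) will enter the reference, with counts summed per mouse. Dat-low clusters, including Th-positive ones, will be reported separately. GFP intensity will guide future gates only if the recorded values separate these groups.

**Purity.** We will tally Th-negative cells carrying Nxph4 and Slc17a6, or Gad2 and Slc32a1. Those markers alone will not exclude a cell.

**Tissue comparison.** Littermate sections covering the entire midbrain and midline will be scored for GFP, TH and Slc6a3. Each group's sequenced fraction s and tissue fraction t will give its relative recovery, [s/(1−s)]/[t/(1−t)]. We will borrow no correction factor, because the magnitude is poorly established.

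**Reporting.** Abundances and any subtype weights in the consensus will come from sections. Severe losses will prompt us to consider nuclear sequencing, subject to the same comparison.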